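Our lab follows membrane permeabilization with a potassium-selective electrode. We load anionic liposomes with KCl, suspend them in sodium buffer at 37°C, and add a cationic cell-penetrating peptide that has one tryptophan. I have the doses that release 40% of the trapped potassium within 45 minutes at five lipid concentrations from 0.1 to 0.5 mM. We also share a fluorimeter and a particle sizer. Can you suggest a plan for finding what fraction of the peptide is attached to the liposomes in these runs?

Book the fluorimeter, because your electrode, like a dye assay, reports escaped contents and cannot count attached peptides. Your five doses may form a fine line against lipid concentration, and you can use that equi-activity line to choose doses. A partition coefficient extracted from it is only apparent, though. Leakage-based coefficients can run several times above tryptophan-based ones. That expectation has limited support and may differ for potassium, so test it as follows.

1. Set up dye-free samples at all five lipid concentrations, with peptide below, at and above each 40% dose. Copy the electrode chamber's concentrations, internal and external buffers, and temperature. This matching matters most, because partitioning can strengthen and then weaken as peptide or lipid increases.
2. At 45 minutes, scan the full emission of each stirred sample under 280 nm excitation. Binding may take an hour to settle, so rescan later to see whether yours has equilibrated, but pair the 45-minute spectrum with your efflux data. Subtract liposome-only scans.
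3. Scan a known peptide concentration in the sodium buffer and fit one log-normal band. Expect its maximum near 355 nm.
4. Model each liposome spectrum with two log-normal bands. For free peptide, keep the buffer position and width and adjust only amplitude. For bound peptide, adjust all three.
5. Multiply the known concentration by the ratio of sample to buffer free-band amplitudes to get free peptide, F. With total peptide P, your attached fraction is (P − F)/P. With lipid L, loading is x = (P − F)/L, and the partition coefficient is xW/F, where W is 55.3 M.
6. Make sure the fraction lies between zero and one and the bound band sits at shorter wavelengths, roughly 330–335 nm if buried. An unshifted tryptophan rules this approach out. Use dynamic light scattering to look for aggregation in these samples.
7. Report each condition separately, and interpolate for those in between.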